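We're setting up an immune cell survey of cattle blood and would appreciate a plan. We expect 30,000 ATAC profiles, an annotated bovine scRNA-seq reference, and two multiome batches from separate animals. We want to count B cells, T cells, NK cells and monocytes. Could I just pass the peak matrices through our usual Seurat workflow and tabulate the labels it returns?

That quick table could count avoidable labelling mistakes as real cell frequencies. In healthy human bone marrow, transfer through a multiome bridge confuses broad types more often with peaks than with gene activity, or accessibility summed per gene. Whether cattle blood behaves likewise is unsettled, so try gene activity first and test it.

Using one bovine annotation, count fragments over gene bodies plus the conventional 2 kb upstream in the multiome and survey cells. Normalize them the same way. Keep the multiome data as Seurat's bridge, build its ATAC reduction from these scores, project the survey cells, and transfer labels.

For the test, name the cells in both batches from their RNA, following the reference's categories. Let one animal supply the bridge and predict the other from ATAC only, once per input, without changing the cells or reference. Reverse the animals, then compare the four error rates and their average.

Make your counts from the gene activity labels unless peaks consistently do at least as well on those four types.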